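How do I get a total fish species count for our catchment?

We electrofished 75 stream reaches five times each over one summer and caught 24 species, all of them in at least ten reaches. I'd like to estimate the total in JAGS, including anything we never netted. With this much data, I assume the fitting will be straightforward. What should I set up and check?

Check completeness first, because nearly complete surveys give the worst richness R-hat in this setup. Pilot a data-augmented occupancy model with a Beta(0.001, 1) inclusion prior, then average [1 − ψ(1 − (1 − p)^5)]^75 across community occupancy ψ and detection p. If that missed fraction is negligible, sluggish inclusion indicators can send R-hat beyond 1.5, even to infinity, despite long runs. Vary their starting values, diagnose hyperparameters separately, plot each chain's richness, and disclose sticking. Thin data usually mix better but yield wide, often inflated totals.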